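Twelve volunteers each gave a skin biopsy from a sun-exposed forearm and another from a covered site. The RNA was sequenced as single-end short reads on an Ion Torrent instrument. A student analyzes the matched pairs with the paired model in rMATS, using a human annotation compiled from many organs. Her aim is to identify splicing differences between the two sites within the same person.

**Question 1. Can annotated isoforms that skin never expresses affect her results?**

Yes. Whatever the instrument or pairing, rMATS builds candidate events from the annotation. Extra isoforms can substantially lengthen the significant list, adding genuine events and nonexistent structures. Shared reads from expressed transcripts are the likely cause of the latter, though this is unproven.

**Question 2. One exon has a tiny P value. Its skipping and upstream inclusion junctions are well covered, but its downstream junction is empty in every biopsy. Is it established?**

No. The counts differ, but the complete inclusion path lacks support. Summing its junctions hides the gap, and a stricter cutoff cannot reveal it.

**Question 3. What should she do?**

She should rerun the same alignments with isoforms supported at either site, match coordinates allowing swapped labels, and flag broad-only calls. Above all, she should verify both paths, using long reads or split reads at every junction, pooled across sites. She keeps supported calls, reports each annotation's unsupported fraction, and confirms key events by RT-PCR, since this screen is unvalidated.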